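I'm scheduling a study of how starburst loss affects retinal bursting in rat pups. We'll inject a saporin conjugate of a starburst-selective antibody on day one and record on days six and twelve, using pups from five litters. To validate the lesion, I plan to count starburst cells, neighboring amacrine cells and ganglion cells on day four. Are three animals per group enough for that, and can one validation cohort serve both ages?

Before settling the numbers, consider where those counts are taken. They all lie close to the intended victim, as though stray killing must be local. But a toxin's reach depends on uptake and susceptibility in living tissue, which can change during development and cannot be read from antibody staining. No amount of replication reveals a loss in a layer that nobody examines. Your cohort could certify the lesion as selective, and both recording ages would inherit a false attribution.

The warning comes from neonatal ferrets, where a starburst-selective VAChT immunotoxin can eliminate most horizontal cells along with most of its target, despite normal photoreceptor staining and survival of most ganglion cells. Nobody knows why, or whether your conjugate will do so in rats.

Move the histology to days six and twelve, and use vertical sections spanning the entire retina at matched eccentricity. Book a preliminary run on control pups to verify that calbindin labels horizontal cells at both ages. Then count them separately, alongside ChAT-positive and Brn3a-positive cells, with each animal as one replicate. Three per group may expose a massive loss but can miss one of about a quarter, so use more if you intend to claim sparing. Attribute altered bursting to starburst cells only after comparing every class's loss with theirs at that age.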